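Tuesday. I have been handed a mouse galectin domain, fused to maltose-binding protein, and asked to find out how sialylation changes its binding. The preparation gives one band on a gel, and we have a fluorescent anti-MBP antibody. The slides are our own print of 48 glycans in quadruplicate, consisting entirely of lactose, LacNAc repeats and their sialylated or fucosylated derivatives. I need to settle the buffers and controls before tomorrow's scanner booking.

An array reports binding by any part of a fusion, and MBP is a sugar-binding protein in its own right. That causes trouble when a slide carries malto-oligosaccharides or related α-glucans. On those slides, even 10 mM maltose can leave tag signal on the maltodextrins, and I would want the tighter competitor maltotriose, at 10 mM for binding and 1 mM for washing.

Does this print offer the tag anything? All 48 entries are built on lactose or LacNAc. Lactose contains glucose, but it is a β-galactoside and is not an MBP ligand. With no starch-like spots, there is nothing to compete the tag away from, so our ordinary buffer will do.

I will incubate the fusion in PBS with 0.1% BSA, wash normally and detect with anti-MBP. The routine controls will be MBP alone at matching molarity and antibody alone. Provided those are clean and the replicates agree, I will attribute the signals to the galectin and compare each sialylated glycan with its unsialylated parent, using a few protein concentrations to avoid saturation.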